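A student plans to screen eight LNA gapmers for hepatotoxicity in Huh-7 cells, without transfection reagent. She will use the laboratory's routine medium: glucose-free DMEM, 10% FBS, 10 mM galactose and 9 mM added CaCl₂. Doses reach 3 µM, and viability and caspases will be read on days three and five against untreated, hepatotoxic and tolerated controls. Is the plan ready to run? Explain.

Model answer: Delivery is the obvious concern, but the added calcium promotes uptake without a transfection reagent.

More seriously, safety will be judged in one culture condition, and damage can pass unnoticed when cells have little need of the damaged part. Hepatoma cells given glucose can respond weakly to a hepatotoxic gapmer, probably because glycolysis compensates for injured mitochondria. That escape requires a glucose supply, however, and her medium provides galactose instead. Her cells must already rely on oxidative phosphorylation, and the exposure is long enough for death to emerge.

The plan is ready. She should run it as written, normalise to untreated wells, and accept the run if those stay healthy and the two reference oligos separate.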